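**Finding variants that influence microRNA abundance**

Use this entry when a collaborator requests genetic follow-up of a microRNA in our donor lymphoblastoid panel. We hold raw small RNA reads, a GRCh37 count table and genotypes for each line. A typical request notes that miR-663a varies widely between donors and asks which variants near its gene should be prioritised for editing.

1. **Search the mature sequence against a telomere-to-telomere assembly before choosing a variant window.** GRCh37 is missing most ribosomal DNA (rDNA), so the usual window may exclude a source. Transcribed rDNA contains matches to miR-663a, and to the chromosome 6 microRNAs miR-1275 and miR-4466.
2. **Recount with multimappers included and rDNA filters disabled.** Use a full rDNA unit, the annotated locus and housekeeping controls, because the existing table may have lost or misplaced reads.
3. **Inspect stranded nascent reads that extend outside the common sequence.** These distinguish transcribed loci, although they cannot prove which supplies mature RNA.
4. **Do not apportion expression by copy number.** Donors carry different numbers of repeats, and many are inactive.
5. **Before editing variants, delete the hairpin and compare mature RNA in sequence-verified clones with the parent.** This matters most, because published findings conflict and may not transfer to our lines. Despite its rDNA match, miR-1275 can become undetectable after deletion. Substantial loss supports pursuing nearby variants, whereas little change suggests looking elsewhere.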